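Dear student,

Organisms kept artificially often yield to treatments that they withstand in their real surroundings. Heartworm larvae grown in dishes are paralysed by far less drug than larvae taken from animals, probably because culture leaves them frail. Doses chosen in dishes can therefore miss the real response altogether.

Likewise, wheat that resists bunt, a fungal disease, outdoors can succumb after artificial chilling and greenhouse growth, probably because prolonged cold weakens some defences. Breeders who trust the greenhouse then discard useful genes.

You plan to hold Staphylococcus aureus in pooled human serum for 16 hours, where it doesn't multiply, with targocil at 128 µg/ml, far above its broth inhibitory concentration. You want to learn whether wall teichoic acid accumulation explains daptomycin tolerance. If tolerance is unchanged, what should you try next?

Your dose also comes from an artificial setting, and such settings tend to exaggerate vulnerability. Broth is your greenhouse, so you could dismiss the polymer without having stopped its accumulation.

Indeed, in serum this export inhibitor leaves D-alanylated teichoic acid above broth levels, for unknown reasons. More drug helps with heartworm, but here the established remedy is to block the first enzyme, TarO. Use tarocin A1 at 64 µg/ml and, separately, tunicamycin at 128 µg/ml, throughout the incubation. Each prevents the rise. Measure polymer and D-alanine from equal cell numbers against broth and serum-only controls, and interpret tolerance only once both stay at baseline.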